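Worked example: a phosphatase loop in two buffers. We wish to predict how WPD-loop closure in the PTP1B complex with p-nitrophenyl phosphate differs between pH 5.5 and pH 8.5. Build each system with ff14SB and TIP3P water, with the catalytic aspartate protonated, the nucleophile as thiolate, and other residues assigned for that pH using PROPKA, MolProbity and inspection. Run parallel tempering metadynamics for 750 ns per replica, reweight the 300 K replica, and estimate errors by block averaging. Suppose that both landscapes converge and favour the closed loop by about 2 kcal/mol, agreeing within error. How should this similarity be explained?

Let's start with what the simulations know about pH. With fixed protonation states, pH enters only through the protons we place at the outset. We gave both systems a protonated Asp181 and a Cys215 thiolate, so their catalytic centres are chemically identical. They probably differ only at a few histidines and other groups away from the loop.

Would the real enzyme keep those states in both buffers? The thiolate is reasonable, given the cysteine's low pKa. Asp181 is the difficulty, because it rides on the WPD loop and closure brings it beside the negatively charged substrate. Its neutral form can donate a hydrogen bond there, whereas its anion is repelled. If we take a rough pKa of 5 to 7, depending on conformation, it is substantially protonated at pH 5.5 but only about 3% protonated or less at pH 8.5. Our high-pH model probably represents a minority species.

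Could that omission matter against 2 kcal/mol? Each unit by which closure raises the aspartate's pKa is worth up to about 1.4 kcal/mol at 300 K. A plausible shift of one or two units could therefore erase much of the preference for closure, or reverse it. Convergence and block averaging cannot reveal this, because neither run ever samples the deprotonated state.

So we should explain the similarity as largely built in by our choice of identical catalytic protonation states. It shows that the remaining assignments have little net effect on closure in that form of the complex, but it does not establish that closure is independent of pH. We would expect the real closed state to be less favoured at pH 8.5. To estimate by how much, we should add simulations with deprotonated Asp181 and link the landscapes through a calculated pKa, or use constant-pH sampling, ideally letting the substrate phosphate titrate too.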